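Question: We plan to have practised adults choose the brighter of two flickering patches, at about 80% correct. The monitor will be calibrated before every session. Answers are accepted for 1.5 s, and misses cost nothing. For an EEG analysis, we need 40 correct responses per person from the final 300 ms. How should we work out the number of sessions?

Best answer: Most people would worry about luminance drifting between days, but your calibration covers that.

What affects the budget is that you're sampling just ahead of a well-learned cutoff. People nearing one may become willing to act on very little, which changes both how many late answers there are and how good they are.

A calculation that just clips a constant-threshold model would then overstate the proportion correct in your final 300 ms. You could book too few sessions, and many of the correct trials would be lucky guesses.

With motion stimuli, a penalty-free window can give hardly any omissions and accuracy that ebbs to about chance at the deadline, even on easy trials, probably through a declining evidence requirement. Labs don't all agree, and brightness may differ, so pilot your exact task after practice.

Count omissions and late responses, fit accuracy against response time with a piecewise logistic curve, and see whether it nears 50% at 1.5 s. Budget from that curve and the measured late-response rate. If accuracy in your interval is close to chance, allow about 80 late responses per person to get 40 correct.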